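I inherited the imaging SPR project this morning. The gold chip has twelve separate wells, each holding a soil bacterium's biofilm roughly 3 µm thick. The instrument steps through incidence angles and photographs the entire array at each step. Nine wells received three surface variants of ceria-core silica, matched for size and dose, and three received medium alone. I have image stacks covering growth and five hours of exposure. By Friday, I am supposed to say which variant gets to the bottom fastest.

My first thought is to map angle shifts, but what would they mean? Each pixel senses just 300–400 nm above the gold. Incoming particles push the angle up while a loosening film pulls it down. It can decline for around eight hours with or without penetration, and I have only five.

I need dip depth. Scattering or absorption by particles at the base should lift the minimum even while the angle falls. A single-angle image mixes position with depth, so I'll use the whole stacks.

First, I'll build a reflectivity curve for a fixed region in each well at every time, keeping one intensity calibration. Stretching each curve from zero to one would destroy my signal. Local fits will give me the minimum reflectivity R and angle θ.

Next, I'll check that both had levelled off before dosing, because growth can produce a passing rise in R. I'll compute ΔR = R(t) − R(dosing), do likewise for Δθ, subtract the medium wells' changes and plot the time courses.

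Then I'll order the variants by how quickly and how far ΔR climbs and stays up, relative to variation among wells. On a plot of ΔR against Δθ, I want upward travel, whatever the slope's sign.

Could the waveguide feature help? I can't count on it. At this thickness it may barely show, then disappear as the total internal reflection edge rounds. Ageing alone rounds that edge.

Finally, I'll try a Fresnel fit with basal and bulk layers, looking for a higher basal imaginary index, though patchy films may fit badly. I'll request a 24–48 hour repeat to see whether θ overtakes baseline. This readout has little validation across systems, and restructuring could also lift R, so Friday's ranking stays provisional until I have confocal depth images.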